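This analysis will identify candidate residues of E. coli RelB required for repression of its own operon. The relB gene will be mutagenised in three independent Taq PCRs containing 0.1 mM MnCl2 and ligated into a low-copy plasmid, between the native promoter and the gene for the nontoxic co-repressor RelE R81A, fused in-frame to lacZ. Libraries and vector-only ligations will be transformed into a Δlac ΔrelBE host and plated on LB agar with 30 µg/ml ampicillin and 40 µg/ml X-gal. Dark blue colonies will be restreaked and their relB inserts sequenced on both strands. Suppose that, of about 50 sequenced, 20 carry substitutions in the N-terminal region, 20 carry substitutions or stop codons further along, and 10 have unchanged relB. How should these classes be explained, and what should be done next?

I'll follow the blue colour back to its source. The native promoter makes RelB and RelE–LacZ, RelB dimers bind the operator, and RelE strengthens that binding. A colony darkens if RelB fails to bind DNA, dimerise, recruit RelE or survive proteolysis.

Could the bulky LacZ stop RelE from co-repressing? Then wild-type plasmids would be blue too, and I would be picking almost at random. With only about 240 bp mutagenised at modest manganese, I would roughly expect half or more of random clones to encode unchanged protein. Here 80% are altered, which suggests that the screen selects for lost function. Dark colonies standing out against a paler library would show directly that repression works, so I think this failure is unlikely.

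Could mutants get lost on the way to the reporter? Early stops may reduce downstream translation through polarity or lost coupling, and mild defects will look pale. That makes my list incomplete without invalidating the hits. Religated vector would be blue because it lacks RelB, but the vector-only plates measure that background and sequencing identifies it.

I would read the N-terminal substitutions as candidates in the ribbon-helix-helix domain, affecting operator contact, dimerisation or folding. The later substitutions and stops most likely impair RelE binding, higher-order assembly or stability, with stops identifying a required region rather than an individual residue. The ten unchanged inserts are probably background from changes in the operator, relE, cloning junctions or copy number, or from borderline colour calls.

Next I would retransform the plasmids, sequence the promoter and relE in the unchanged class, and rebuild single substitutions in fresh vector, prioritising those recovered from independent PCRs. I would measure β-galactosidase against wild-type and relB-free constructs, check RelB abundance, and test stable variants for operator and RelE binding. The screen serves its purpose of identifying candidates.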